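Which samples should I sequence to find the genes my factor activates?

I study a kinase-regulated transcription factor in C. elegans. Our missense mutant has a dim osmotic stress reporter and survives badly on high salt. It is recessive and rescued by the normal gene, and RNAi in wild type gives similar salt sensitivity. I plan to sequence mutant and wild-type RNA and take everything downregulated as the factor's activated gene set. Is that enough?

Best answer: That design assumes your mutant lacks activity. A factor jammed in its repressing state could give all the same observations, and your list would then include genes that need no activation from it.

Before sequencing, knock the gene down in both mutant and wild type, with empty-vector controls, and confirm depletion. If the mutant's reporter recovers, its protein is causing the silencing, even if salt survival stays poor. Either way, build your gene set from nulls and wild type, each with and without salt, and look for lost induction.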